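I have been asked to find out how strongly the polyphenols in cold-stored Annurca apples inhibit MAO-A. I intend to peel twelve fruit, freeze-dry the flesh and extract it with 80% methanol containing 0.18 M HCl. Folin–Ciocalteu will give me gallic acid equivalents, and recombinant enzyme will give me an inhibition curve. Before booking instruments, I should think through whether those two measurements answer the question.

They won't, because I would be awarding all the inhibition to phenolics, and this solvent also brings thaumatin-like protein out of the flesh. Its fraction inhibits MAO-A in the low micromolar range. That is likely the protein's own doing, although polyphenols travelling with it might account for it.

So I'll start with extract from 20–35 mg of flesh on reducing 15% SDS-PAGE, next to a known protein load, and stain with Coomassie. I expect a band around 33 kDa.

Then I need Superdex 75. Protein should emerge around 0.6 column volumes and polyphenols around 0.9 and 1.3. The final pool takes 1 mL of 1 M NaOH to release and needs prompt neutralising. I'll check that these pools have lost the band.

The comparison that counts is one batch, before and after removal, on one plate with matched blanks and phenolic recovery accounted for. Equal activity would mean protein adds little. A fall would send me to protease treatment and phenolic analysis of the protein fraction before crediting the protein. I'm booking the column and reserving crude extract for that plate.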